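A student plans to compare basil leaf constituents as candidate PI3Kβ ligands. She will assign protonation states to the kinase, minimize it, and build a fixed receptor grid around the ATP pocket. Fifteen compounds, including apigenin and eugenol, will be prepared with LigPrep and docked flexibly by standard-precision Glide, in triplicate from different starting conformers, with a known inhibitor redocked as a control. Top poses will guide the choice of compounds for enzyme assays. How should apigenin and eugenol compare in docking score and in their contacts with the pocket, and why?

The comparison mostly comes down to how well each molecule mimics adenine. Apigenin is a nearly planar flavone with a carbonyl and three hydroxyls, so it can lie between the pocket's hydrophobic walls while hydrogen bonding at both ends. Its chromone core is also the one found in the PI3K inhibitors quercetin and LY294002. Eugenol has only one ring, with a hydroxyl, a methoxy and a short allyl chain, so it buries less surface and cannot easily bridge the hinge and the deeper polar residues.

One concern is that a fixed receptor without explicit water could favour an apigenin pose that would not survive thermal motion. To reverse the ranking, though, apigenin would have to lose most of its packing and hinge binding while eugenol kept its own. That is unlikely for a rigid scaffold well suited to this site. Flipped orientations or water-bridged hydroxyl contacts are plausible, but they would change the details without changing your shortlist. Glide also tends to reward size, and with 20 heavy atoms against 12, part of apigenin's advantage will reflect that. Eugenol could match it per atom while still binding more weakly.

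You should expect apigenin to score clearly better, at roughly −7 to −9 kcal/mol against roughly −5 to −6 for eugenol, depending on the structure used. Apigenin should hydrogen bond to the hinge valine backbone through its carbonyl or a hydroxyl, pack against the methionine, isoleucine and aromatic residues of the adenine site, and probably reach the catalytic lysine, DFG aspartate or nearby tyrosine. Eugenol should make one or two hydrogen bonds and fewer hydrophobic contacts, with more variable poses. Provided the control redocks within about 2 Å, apigenin is the better choice for the enzyme assay, which will establish its actual potency.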